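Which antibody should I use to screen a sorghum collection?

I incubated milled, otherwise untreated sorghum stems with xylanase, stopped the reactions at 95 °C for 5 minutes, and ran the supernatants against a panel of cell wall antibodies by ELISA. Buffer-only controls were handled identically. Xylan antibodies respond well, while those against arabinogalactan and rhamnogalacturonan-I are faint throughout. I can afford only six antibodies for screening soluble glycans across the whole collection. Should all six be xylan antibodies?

Best answer: Repeat the pilot without heating before you choose. Even 5 minutes at 95 °C can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal from un-pretreated grass, probably because protein-linked glycans precipitate. Identically heated controls hide this.

Ice the digests for 5 minutes, spin at 4,000 × g for 15 minutes at 4 °C, filter cold (low-binding, 0.2 µm), and snap-freeze for storage at −80 °C. Evidence on the size of the loss is limited, so compare heated and unheated no-enzyme controls. Allow heating only for antibody groups that agree within replicate variation.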